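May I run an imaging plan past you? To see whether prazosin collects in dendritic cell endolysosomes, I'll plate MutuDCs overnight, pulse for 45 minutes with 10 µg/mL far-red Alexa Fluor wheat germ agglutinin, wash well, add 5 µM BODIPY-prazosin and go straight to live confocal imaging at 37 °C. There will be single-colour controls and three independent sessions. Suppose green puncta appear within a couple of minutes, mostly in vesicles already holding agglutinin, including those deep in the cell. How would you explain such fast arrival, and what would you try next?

Two minutes seems too short for endocytosis to carry much probe into deep, previously labelled vesicles, since reaching late compartments usually takes ten minutes or more. A small lipophilic molecule, however, can cross membranes and diffuse through a cell in seconds to minutes. Prazosin is a weak base with a pKa near 7, so its neutral form can enter acidic vesicles and be retained on protonation. For a lumen at pH 5 and cytosol at pH 7.2, I estimate roughly sixtyfold enrichment.

If my conclusion proved wrong despite clean single-colour controls, where would I have slipped? Those controls cannot tell me whether the tag chose the destination. For that, BODIPY would have to supply the endolysosomal preference itself. Yet the usual green BODIPY is neutral and largely insensitive to pH, and its greasiness favours lipid droplets and general membranes. The conjugate retains prazosin's basic aminoquinazoline, which readily explains the observed pattern. The tag may change the speed and extent of uptake, but it is unlikely to be creating this localisation.

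I also wonder whether the probe could bind residual surface agglutinin and ride in with it. That should label the cell surface and peripheral vesicles first, so nearly immediate filling of deep vesicles argues against it.

I would explain the result as direct membrane permeation followed by acid trapping in existing endolysosomes. Next I would pretreat with about 100 nM bafilomycin A1 for 30 to 60 minutes, and separately add 10 to 20 mM ammonium chloride after loading. The first should prevent the green puncta and the second should rapidly disperse them, while the agglutinin remains. Persistent uptake when endocytosis is blocked by brief cooling would support permeation. A neutral BODIPY control and displacement of LysoTracker by unlabelled prazosin would then help extend the finding to the parent drug.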